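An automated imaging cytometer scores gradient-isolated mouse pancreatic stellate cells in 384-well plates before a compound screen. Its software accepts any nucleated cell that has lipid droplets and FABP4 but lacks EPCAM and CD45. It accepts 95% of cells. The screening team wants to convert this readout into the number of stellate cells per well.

Let f and m be the fibroblast and mesothelial fractions, with acceptance probabilities a and b. Ignoring other cells,

accepted fraction = af + bm.

Mesothelium co-purifies and can meet these criteria. As a and b approach one, the readout becomes f + m, so even one-third mesothelium could go unnoticed.

Separating the terms requires distinguishing markers:

m ≈ GPM6A-positive cells / nuclei

f ≈ accepted SCA1-positive cells / nuclei.

Multiply f by nuclei per well. Cross-check mesothelial Msln and Upk1b against fibroblast Dpt by qPCR. If m is appreciable, sort retinoid-positive, F4/80-negative, SCA1-positive cells and remeasure.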